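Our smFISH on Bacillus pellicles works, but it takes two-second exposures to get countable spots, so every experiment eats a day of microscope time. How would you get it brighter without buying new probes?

I'd start with the microscope, since you can test that on an existing sample. Use a 1.4 NA or higher oil objective, filters matched to the dye, and stronger excitation, checking that spots survive a whole stack. Bin 2 × 2 if your pixels are around 65 nm or smaller at the sample. Widefield is usually fastest for thin material, while spinning disk helps when haze dominates.

Next, mount in fresh glucose oxidase and catalase buffer with 0.4% glucose and 2 mM Trolox, which lets dyes like Cy5 tolerate more light. Cutting 10 µm cryosections reduces haze, or you can gently disperse the fixed pellicle if position doesn't matter.

Then improve probe binding. Compare 10, 20 and 40 minutes in 1 mg/ml lysozyme, especially if brightness varies between cells. Hybridise overnight at 30°C with 10% dextran sulfate, and separately try five percentage points less formamide or double the probe. Judge each by spot intensity over background, alongside a non-expressing control.

If you're still photon-limited, borrow a system with lasers and a back-illuminated camera, or automate acquisition overnight. Also try your spot-calling software on 500 ms images, because it may count reliably well before they look good.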